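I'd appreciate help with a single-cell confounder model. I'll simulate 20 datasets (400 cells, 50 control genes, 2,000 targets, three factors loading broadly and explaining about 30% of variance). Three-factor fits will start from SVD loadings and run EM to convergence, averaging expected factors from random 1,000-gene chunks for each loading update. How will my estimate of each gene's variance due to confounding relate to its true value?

Let's imagine that all 20 fits converge and recover the factors, yet the variances come out wrong. Where could that happen unnoticed?

We might first suspect that each chunk holds too little information. Each factor explains roughly 10% of variance against 70% noise, so 1,000 genes give a posterior precision of roughly 1,000 × 0.1/0.7, or 140. The expected factors shrink by under 1%. Shared loadings keep the chunks in the same orientation, so averaging won't cancel their signal. With broad loadings and the right number of factors, we should recover the confounding very well.

The less visible step is how EM divides scale between factors and loadings. We can enlarge one and shrink the other without changing their product, and correlations with the true factors won't notice. Only the weak prior fixes that scale, so small inconsistencies can accumulate over hundreds of iterations. If we form second moments from the outer product of the averaged factors plus the average chunk posterior covariance, the scale stays essentially right. If we substitute the full-data covariance, which is about half as large, squared loadings can drift towards twice their proper value. Averaging each chunk's entire second moment can instead pull them towards roughly two-thirds. This matters only if we read variance from squared loadings while assuming unit factor variance. The variance across cells of the fitted contribution, loadings times factors, is protected.

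Using that fitted contribution, we should get estimates that track the true values closely, scattered around the identity line with little bias. For a gene with unit total variance and a true confounding variance of 0.30, 400 cells give a rough standard error of 0.05. Fitting three loadings adds only about 3 × 0.7/400, or 0.005, which will be noticeable mainly for genes with almost no confounding.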